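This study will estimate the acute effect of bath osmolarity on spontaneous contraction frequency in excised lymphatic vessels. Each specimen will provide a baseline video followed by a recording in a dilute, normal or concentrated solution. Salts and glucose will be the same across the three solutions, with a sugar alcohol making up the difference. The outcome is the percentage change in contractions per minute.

Only mannitol-adjusted recordings will enter the analysis. Sorbitol independently slows rat diaphragm lymphatics, by up to about half, so percentage changes would confound dose with osmolarity. Because high glucose can also suppress contractions, the working level must first pass comparison with about 5 mM. Equilibration will use non-suppressive glucose-only solution. The analysis window will end when mannitol controls diverge from glucose-only controls of equal osmolarity, counting from first mannitol contact and including baseline. We anticipate roughly 20 minutes for rat diaphragm with 16.5 mM glucose and will establish other tissues' limits separately.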